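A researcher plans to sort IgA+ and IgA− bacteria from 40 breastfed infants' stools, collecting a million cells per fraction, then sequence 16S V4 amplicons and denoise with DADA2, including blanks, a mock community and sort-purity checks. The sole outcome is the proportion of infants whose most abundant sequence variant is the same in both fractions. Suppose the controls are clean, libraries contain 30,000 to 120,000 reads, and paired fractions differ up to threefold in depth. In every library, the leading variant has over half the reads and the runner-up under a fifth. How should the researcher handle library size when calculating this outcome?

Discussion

Start with what the calculation needs from each library, which is only the identity of its most abundant variant. Library size matters if it can change that identity. Deeper sequencing detects more rare variants, so a threefold difference could affect richness or presence and absence comparisons, but those extra variants cannot compete for first place. Dividing all counts in a library by the same total also leaves their order untouched.

Next, test sampling error in the least favourable case. At 30,000 reads, the leader has more than 15,000 and the runner-up fewer than 6,000. The gap exceeds 9,000 reads, while its sampling standard deviation is at most about 170. A reversal would require a fluctuation of over fifty standard deviations. Collecting a million cells per fraction likewise leaves no meaningful sampling bottleneck upstream.

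Then consider whether the paired fractions could be treated unequally in some other way. DADA2 is more sensitive to rare sequences in deeper libraries, but a sequence supported by 15,000 reads will be recovered at either depth. Reagent contamination or sorting spillover could make fractions look falsely alike, yet the blanks and purity checks are clean. Variation in 16S copy number and the limited ability of V4 to separate infant bifidobacteria affect what a variant represents biologically. However, the outcome is defined at the variant level, and equalising depth would alter neither.

Finally, consider what rarefying would accomplish. Subsampling everything to 30,000 reads would discard up to three quarters of a library and, with virtual certainty, return the same leader. It would add a random step without changing any infant's classification.

The researcher should therefore use all the denoised reads, with no rarefaction or other depth adjustment. Take the variant with the highest count in each fraction, count the infants whose two variants match, and divide by 40. Given these margins, it is as good as certain that unequal library size has no effect on that proportion.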